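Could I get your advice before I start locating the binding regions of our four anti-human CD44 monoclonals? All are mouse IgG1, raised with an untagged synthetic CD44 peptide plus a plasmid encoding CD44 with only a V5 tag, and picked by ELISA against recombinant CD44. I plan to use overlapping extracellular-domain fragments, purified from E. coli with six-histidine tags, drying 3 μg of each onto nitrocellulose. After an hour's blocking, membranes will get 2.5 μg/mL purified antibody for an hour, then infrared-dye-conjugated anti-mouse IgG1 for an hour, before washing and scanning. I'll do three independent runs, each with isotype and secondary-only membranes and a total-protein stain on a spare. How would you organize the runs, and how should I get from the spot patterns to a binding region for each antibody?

Every fragment carries the histidine tag, so could an antibody bind that instead? The mice received an untagged peptide and a V5-tagged construct, so nothing immunized them against it, even if your ELISA antigen had one. A tag binder would also light up every fragment, whereas any well-loaded negative spot shows that the tag isn't sufficient. I'd go ahead as planned.

For each run, spot seven identical membranes: four for the antibodies, then isotype, secondary-only and protein stain. Process them together, scan at the same unsaturated settings, and use fresh spots and dilutions each time. Subtract local background, and call a fragment positive when it clearly exceeds both controls in all three runs. Count a negative only where the stain confirms protein.

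Then align the fragments on the CD44 sequence. Adjacent positives place the epitope in their overlap. A lone positive points to its unique stretch, or to a site that its neighbours truncate. Report each antibody's binding region as the residues shared by all its positive fragments.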